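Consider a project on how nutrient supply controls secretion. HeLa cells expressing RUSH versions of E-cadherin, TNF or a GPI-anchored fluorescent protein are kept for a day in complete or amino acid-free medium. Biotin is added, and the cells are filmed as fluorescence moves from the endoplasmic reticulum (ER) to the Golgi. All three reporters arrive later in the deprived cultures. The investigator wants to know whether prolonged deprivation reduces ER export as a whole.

Each arrival curve records several events in succession. Biotin enters the cell, the reporter leaves its streptavidin hook, and the freed protein travels to the Golgi. If starvation slows either of the first two, every RUSH cargo can be late even though export is normal. Their agreement therefore cannot establish a general defect. Indeed, cargoes that need no biotin can look normal after prolonged starvation while RUSH stays delayed. Evidence for this is limited, and whether release or sorting is responsible is unknown.

The essential remedy is to vary how transport begins.

1. Prepare fed, 2-hour-starved and 24-hour-starved cells for every assay. The brief treatment checks that each can detect slowing, and the longer one tests for recovery in your cells.
2. Alongside RUSH, express a fluorescent secretory cargo fused to self-aggregating mutant FKBP. Release it with 50 µM synthetic FKBP ligand (SLF). Deliver both triggers in each condition's own medium.
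3. Add an endogenous cargo requiring no release, such as ERGIC-53 SNAP-tagged at its native locus. Image every few seconds with inclined illumination, align new peripheral puncta at appearance, and compare their initial intensity slopes. Because ERGIC-53 recycles, this is a proxy for export.
4. For released cargoes, measure Golgi intensity G about every minute until it peaks. Use a Golgi marker, since starvation fragments the organelle. Fit (G − Gbaseline)/(Gmax − Gbaseline) to 1 − exp(−kt), adding a lag if residuals require it. The half-time is ln(2)/k.
5. Begin with about 20 cells per condition and three independent experiments. Report starved-to-fed ratios with confidence intervals for each assay.

Conclude that export is generally slower only when all three assays agree. A delay confined to RUSH is specific to that cargo or assay. COPII abundance and exit-site counts cannot settle the matter, because both can fall while transport recovers.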